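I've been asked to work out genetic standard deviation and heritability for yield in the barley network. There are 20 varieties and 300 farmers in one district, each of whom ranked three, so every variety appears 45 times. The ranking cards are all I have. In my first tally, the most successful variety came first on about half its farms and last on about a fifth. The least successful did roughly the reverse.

First I need to decide whether these cards can measure spread. Ranks understate it when genetic SD reaches about twice residual SD and replication is limited. The top and bottom varieties then hardly ever suffer upsets, so they get huge variances and lose nearly all their weight. Here even my leader often comes last, and my weakest entry often wins. That puts the ratio well below two, where about 30 farms per variety generally suffice. I have 45, so I'll run the standard two stages.

1. I'll fit a Thurstonian model with normal errors, fixing residual variance at one and a reference variety's mean at zero. The estimated means m will be in residual SD units.

2. I'll invert the observed information matrix for the covariances. To get quasi-variances q, which barely depend on my reference, I'll minimize the sum over pairs of [log(qi + qj) − log Var(mi − mj)]².

3. As routine, I'll plot q against m. A shallow U would be normal. My tally already rules out varieties that always came first or last, and all 20 stay in.

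4. I'll fit mj = intercept + gj + ej by REML, with random variety effects g and weights 1/q. The square root of the variety variance is my genetic SD.

5. I'll calculate Cullis heritability as 1 − v/(2 × genetic variance), with v the mean prediction error variance of pairwise variety differences. I expect less than weighed yields would give. If it falls below about 0.25, I'll flag it as unreliable and possibly overstated.

6. I'll simulate this allocation at my estimated SD and some larger ones, turn the values into ranks and repeat both stages, noting bias and failed fits.

Then I can report the estimates as fitted. Nothing in the tally calls for extra farms or an adjustment.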